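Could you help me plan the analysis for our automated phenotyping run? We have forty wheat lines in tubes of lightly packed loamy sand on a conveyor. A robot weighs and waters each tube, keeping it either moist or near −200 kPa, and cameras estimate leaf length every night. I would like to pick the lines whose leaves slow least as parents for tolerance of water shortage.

Your loamy sand at −200 kPa is probably hard as well as dry. Even lightly packed, it can approach 1 MPa, and 0.75 MPa stunts fully watered wheat, so your cameras may be ranking tolerance of root impedance.

Probe moist and dry tubes with a penetrometer. Then grow contrasting lines in sand columns standing in nutrient solution, under either 17 kg on a 14 cm disc or a foam dummy. Matching stressed-to-control leaf ratios and rankings across both systems would indirectly implicate hardness. Until then, claim only tolerance of moderate soil drying.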